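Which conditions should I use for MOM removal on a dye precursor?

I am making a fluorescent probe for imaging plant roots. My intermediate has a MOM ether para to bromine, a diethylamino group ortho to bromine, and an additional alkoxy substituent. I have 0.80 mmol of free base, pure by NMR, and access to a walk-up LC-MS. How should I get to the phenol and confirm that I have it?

Most people would reach for HCl in methanol, but on your ring that can give debrominated material plus a stubborn aryl chloride. The donors probably allow protonation at the brominated carbon, after which chloride removes bromine and forms a chlorinating mixture. Switch to HBr, so that the halogen released is Br₂ and can rebuild your product.

For 0.80 mmol, use 8 mL of dry methanol, cool to −60 °C, and drip in 0.24 mL of acetyl bromide, minding the exotherm. Give it 30 minutes cold and roughly 12 hours at room temperature. When conversion is complete, skip the aqueous workup and evaporate to the hydrobromide. Avoid any chloride source or electron-rich scavenger.

On the LC-MS, subtract 78 from your ⁷⁹Br product ion to find debromination, and 44 to find the chloride with its 3:1 isotopes. Don't rely on NMR splitting, which is the same for both halides. Measure the bromide content before quoting a yield.

The precedent is just one sensitive substrate, so try a few milligrams first.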